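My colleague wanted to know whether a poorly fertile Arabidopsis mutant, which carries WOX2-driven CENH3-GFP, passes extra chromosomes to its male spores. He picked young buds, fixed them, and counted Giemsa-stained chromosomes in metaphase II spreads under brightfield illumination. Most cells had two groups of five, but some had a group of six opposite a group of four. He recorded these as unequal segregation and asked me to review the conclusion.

His reading is sound. Young buds cause trouble when one counts GFP dots, because meiocytes and early spores contain an autofluorescent green body that passes for a centromere. Such counts belong in late uninucleate microspores. He counted stained chromosomes by transmitted light, however, so fluorescence cannot have added anything.

He should keep scoring intact, well-separated spreads and report the fraction with unequal groups. Laboratories have had mixed results counting chromosomes in this material, so he should make the routine check that wild-type spreads give five and five in his hands.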